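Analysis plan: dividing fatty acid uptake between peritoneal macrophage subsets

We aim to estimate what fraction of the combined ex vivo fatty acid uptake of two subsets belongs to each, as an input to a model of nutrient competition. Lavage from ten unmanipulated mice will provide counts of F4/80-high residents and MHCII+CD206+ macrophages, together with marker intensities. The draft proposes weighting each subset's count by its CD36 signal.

The weights will come from measured uptake. Surface CD36 is lower on MHCII+CD206+ cells than on residents in naive mice, whereas their BODIPY C16 uptake is higher. Weighting by CD36 would therefore understate their share and carry that error into the model.

For each mouse, one million cells washed in warm RPMI will receive 5 µM BODIPY C16 in 200 µl RPMI with 0.5 mM BSA for 20 minutes at 37 °C. A parallel aliquot will receive no dye. After two washes in cold PBS with 2% FBS and 2 mM BSA, both will be stained for viability, F4/80, MHCII and CD206 and acquired immediately.

Uptake per cell, U, will be a subset's mean fluorescence minus its own no-dye mean. We will use arithmetic means because we are summing over cells. With N as the subset's cell count, its share is N × U divided by the sum of N × U for both subsets. We will calculate these shares within each mouse and enter their averages into the model.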